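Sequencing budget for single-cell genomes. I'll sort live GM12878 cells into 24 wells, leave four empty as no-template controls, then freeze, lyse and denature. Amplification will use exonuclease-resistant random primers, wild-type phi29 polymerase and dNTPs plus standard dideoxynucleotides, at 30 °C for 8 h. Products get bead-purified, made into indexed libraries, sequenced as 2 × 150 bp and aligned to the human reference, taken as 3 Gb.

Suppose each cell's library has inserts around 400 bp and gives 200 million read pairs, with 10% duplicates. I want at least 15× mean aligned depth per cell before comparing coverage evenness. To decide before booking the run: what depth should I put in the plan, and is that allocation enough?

I'll start with the arithmetic. Two hundred million pairs at 300 bases give 60 Gb, or 20×, and 400 bp inserts mean little mate overlap. Removing 10% duplicates leaves 18×, so reaching 15× requires about 83% of the remaining bases to align.

Would this chemistry deliver that? Wild-type phi29 has a strong proofreading exonuclease that can remove standard dideoxynucleotides. The protected primers resist degradation, but that protection doesn't extend to the newly terminated ends. Over eight hours, I expect short products to be repeatedly unblocked and to reprime on similar sequences, especially human repeats, generating chimeras that are then amplified further. Terminator-based amplification normally uses exonuclease-resistant alpha-thio dideoxynucleotides to make termination stick.

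Could the loss be tolerable? An aligner can rescue simple chimeras by splitting reads, but patchworks of short repetitive segments map poorly. My margin is only 17%, and this problem affects the reaction's central step, so I expect losses well beyond it. Good yield, normal insert sizes and clean no-template wells wouldn't exclude it.

I would therefore treat 18× as a ceiling and expect usable aligned depth well below 15×, so I wouldn't book this allocation with the present chemistry. I'd switch to alpha-thio dideoxynucleotides and sequence a few libraries shallowly first. The planning depth is 18× multiplied by the measured aligned fraction. If that reaches roughly 95%, I'd enter about 17×, and 200 million pairs per cell would be enough.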